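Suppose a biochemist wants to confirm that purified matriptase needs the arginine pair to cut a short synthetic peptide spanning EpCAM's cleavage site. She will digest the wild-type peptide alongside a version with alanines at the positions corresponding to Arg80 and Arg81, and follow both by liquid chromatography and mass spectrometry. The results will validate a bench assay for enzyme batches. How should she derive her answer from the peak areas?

Within the detector's linear range, peak area is proportional to peptide concentration. Dividing the intact peptide's area by that of an internal standard corrects for injection differences, giving a ratio A.

Intact peptide disappears through digestion and through background losses such as adsorption. A matched tube without enzyme experiences only the background losses. Therefore, at a given time:

Fraction cleaved = 1 − A(with enzyme) / A(without enzyme).

If cutting requires the arginine pair, this fraction will rise for wild type and stay near zero for the alanine version. Replacing both residues tests the pair together, since neither remains available to the enzyme.

The same substitutions are a problem in a knock-in mouse, where R80A/R81A produces a leaky gut and early death resembling EpCAM loss. Here the material is a peptide in a tube, with no tissue function to preserve, and cleavage is measured directly.

She should therefore use the double-alanine control as planned, digest equal concentrations over a time course, and confirm the cut position from the product masses.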